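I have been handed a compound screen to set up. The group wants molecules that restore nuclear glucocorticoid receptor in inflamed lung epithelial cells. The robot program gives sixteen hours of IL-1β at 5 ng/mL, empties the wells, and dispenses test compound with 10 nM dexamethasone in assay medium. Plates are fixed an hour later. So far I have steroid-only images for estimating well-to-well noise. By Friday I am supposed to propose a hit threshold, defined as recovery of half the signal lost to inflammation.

Before I define recovery, I need a loss to recover. What is in the wells during that last hour? They hold steroid and compound, but the IL-1β has gone to waste. A deficit of about 30% is a fair expectation only when pretreated cells still have cytokine during the challenge. With this program, my inflamed controls will probably sit near the steroid-only level, and my threshold would fall within the noise. Overnight receptor depletion is too modest to count on.

I will put 5 ng/mL IL-1β into the challenge medium and keep the overnight step, since simultaneous addition alone is also unlikely to work.

The evidence doesn't extend across cell lines, so I will first pilot cytokine before, during, both and neither, with identical dispensing and with vehicle and cytokine-only controls.

If continuous exposure separates reliably from steroid alone, I will calculate rescue as 100 × (compound well − continuous control) / (steroid only − continuous control). With a floor near 70%, half rescue means about 85% of the steroid-only signal. The pilot will set the actual cutoff.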